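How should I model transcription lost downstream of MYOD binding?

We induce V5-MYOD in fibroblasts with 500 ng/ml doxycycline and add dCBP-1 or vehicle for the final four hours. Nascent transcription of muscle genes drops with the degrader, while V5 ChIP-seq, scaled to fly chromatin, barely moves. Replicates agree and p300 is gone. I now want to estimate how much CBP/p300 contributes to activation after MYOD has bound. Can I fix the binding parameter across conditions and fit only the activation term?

Best answer: A ChIP peak arises when some of the protein in the nucleus is caught on a site at fixation. Until that site saturates, its height is roughly proportional to the amount of protein multiplied by binding per molecule. Your MYOD comes from an inducible transgene, whose output can rise after just hours of CBP/p300 degradation. If the protein doubled while binding halved, your tracks would look identical, and your model would assign a binding defect to activation.

Fly chromatin corrects for technical differences between samples, but it leaves extra MYOD in the signal. Good replicates and loss of p300 cannot exclude it either. Do the following before fitting.

1. Run a quantitative immunoblot for nuclear V5-MYOD in both conditions, timed exactly as for ChIP. If levels agree, you need no dose change.
2. If they differ, hold the vehicle cells at 500 ng/ml and run a doxycycline series in degrader-treated cells. Pick the dose giving equal protein, ideally near the level in muscle cells. This matters most, because dividing peaks by band intensity is unreliable when binding saturates or is cooperative.
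3. Repeat the ChIP at those doses, verifying equal MYOD and CBP/p300 depletion in the same harvest.
4. Compare signal separately at sites rich and poor in CBP/p300 before induction. Avoid relying on peak counts, since a poorly targeted protein can scatter over more sites.
5. Corroborate with a catalytic inhibitor such as A-485 or an interaction-deficient mutant. Check abundance again, and give any mutant line its own titration.

If occupancy holds at matched protein, CBP/p300 is largely dispensable for maintaining it over those four hours, and fixing your parameter is reasonable. For now, you have only unchanged signal at equal doxycycline. The expression increase is known from one cell line and the masking is inferred, so let your own blot decide.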